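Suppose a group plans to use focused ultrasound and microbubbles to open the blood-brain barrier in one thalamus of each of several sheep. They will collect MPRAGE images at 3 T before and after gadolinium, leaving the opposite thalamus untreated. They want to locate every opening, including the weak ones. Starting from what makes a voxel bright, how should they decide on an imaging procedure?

Gadolinium shortens T1 in blood and in any tissue it enters. Enhancement therefore has vascular and leakage contributions, both dependent on the sequence. If the hemispheres have similar vessels, subtracting the mirror region roughly isolates leakage. Visibility also depends on noise, which gives the contrast-to-noise ratio:

CNR = (mean target signal − mean mirror signal) / noise standard deviation.

A low CNR on one sequence thus cannot prove that the barrier stayed closed. In macaque striatum at 3 T, openings that are faint on MPRAGE can be distinct on T1-weighted variable-flip-angle turbo spin echo (T1-SPACE). Darkened blood or greater sensitivity to dilute gadolinium might explain this, but the formula establishes neither. Results differ between labs, and in sheep a missed opening is a risk to test.

Add SPACE (TR 700 ms, TE 6.4 ms) for two to four sessions, matching resolution and duration and alternating order. Compare CNR, blinded outlines and false foci in the untreated thalamus. Choose SPACE if it wins in both orders, and otherwise retain MPRAGE.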